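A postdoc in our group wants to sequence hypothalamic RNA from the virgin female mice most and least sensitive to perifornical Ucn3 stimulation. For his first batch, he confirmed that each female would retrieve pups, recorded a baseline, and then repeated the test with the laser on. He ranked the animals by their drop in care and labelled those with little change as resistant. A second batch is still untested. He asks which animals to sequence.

He should not select from this ranking. Even one unstimulated first encounter can establish parenting that stimulation no longer overrides, so his resistant females may simply have learned. Retesting cannot undo that. He should keep the second batch pup-naive and run ON, OFF, ON alongside identically tested fluorophore controls, expecting the deficit mainly in session three. He can then rank by OFF minus second ON care, less the mean control difference. That score is unvalidated, so before sequencing he should check that it tracks latency changes and varies more than in controls.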